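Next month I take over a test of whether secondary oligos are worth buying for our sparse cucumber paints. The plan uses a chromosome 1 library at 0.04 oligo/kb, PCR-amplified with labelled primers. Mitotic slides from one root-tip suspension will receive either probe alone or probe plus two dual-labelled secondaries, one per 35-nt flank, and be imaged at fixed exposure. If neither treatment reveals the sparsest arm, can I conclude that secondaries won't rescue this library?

Most people would first query whether the slides are comparable, but a shared suspension and fixed exposure take care of that.

I'm less sure that we would be testing the method at full strength. We have counted binding sites on a sequence as written, then used it in duplex form. The partner strand binds its target too, and presents a second set of sites. Ignoring these makes any method of recruiting signal look weaker than it is.

For us, the sites are flanks A and B and their reverse complements. Probe alone has one dye per strand. Two secondaries allow an average of three, whereas filling every flank allows five. Those are upper limits, but the direction is clear: a disappointing result could make me reject secondaries, and perhaps the library, after using half the sites.

The test needs a third treatment with all four secondaries. Arithmetic alone can't tell me whether they would be lost to pairing in solution, but on cucumber spreads four do paint more brightly than two. I can skip an exonuclease treatment, since single-stranded probes aren't clearly better.

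I'll drop the 2 nt bordering the genomic segment and order both 33-mers and their complements, labelled at both ends to match the primers. Each slide in that group gets 1 µL of 10 µM premix and 1 µL of probe, denatured together in 20 µL and hybridized overnight at 37°C. I'll base the purchase on how the sparsest arm looks with four.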